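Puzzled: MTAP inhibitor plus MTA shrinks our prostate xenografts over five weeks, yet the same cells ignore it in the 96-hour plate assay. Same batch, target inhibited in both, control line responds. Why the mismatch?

The likeliest explanation is time. Four days covers only a few doublings, while the tumours get five weeks, and prostate cells can need about 12 days to respond to nanomolar doses, even when the enzyme is blocked. Your control line may simply respond faster, so it can't show that the assay is long enough.

I'd consider these causes in order:

1. The plate assay ends too early. Treat for two to three weeks with vehicle, MTA, inhibitor and the combination, using 20 µM MTA (less can mask sensitivity) and a fully inhibitory drug dose. Refresh every two days, count and reseed equal numbers every four, and plot cumulative doublings. Late separation of the combination from MTA alone would confirm it.
2. The medium protects the cells. Standard media contain much more methionine and folate than plasma, and serum can supply polyamines and MTAP activity. Run a parallel arm with dialysed serum and 20 to 30 µM methionine, with its own controls. A response only there points to nutrient rescue.
3. The effect needs the tumour setting, such as three-dimensional growth, stroma or host metabolism. If both long assays stay flat, try spheroids, and compare polyamines and symmetric dimethylarginine in treated tumours and cultures to see where the responses diverge.

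Count cells directly, because ATP and tetrazolium signals can miss an arrest when cells enlarge. Save pellets at each split too, so you can follow the biochemistry without repeating the time course. A rise in MTAP protein around day 4 would hint at early compensation, though that mechanism is unproven.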